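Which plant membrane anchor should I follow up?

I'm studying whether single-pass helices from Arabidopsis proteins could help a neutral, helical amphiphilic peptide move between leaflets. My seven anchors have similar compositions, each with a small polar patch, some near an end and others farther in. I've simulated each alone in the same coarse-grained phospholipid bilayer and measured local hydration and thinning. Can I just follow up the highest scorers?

Those signals come from polar side chains pulling water and headgroups inward, and hydration is strongest when the patch lies partway down. A patch at the midplane can stay dry yet lower the barrier further, because it reduces tail density in the core. Your scores would miss that, so add a tail count.

Use replicas of at least a microsecond, include polyleucine in the same bilayer, and exclude anchors that leave the transmembrane state. Draw a cylinder of radius 2.0 nm around the helix, extending 0.5 nm above and below the midplane, and average the tail beads inside. Rank by how far this falls below the polyleucine value.

To separate near ties, use excess water over polyleucine in a cylinder of radius 2.5 nm extending 2.0 nm each way. Where replica scatter swamps the gaps, favor the deeper patch.

Experience differs among labs, so this may not hold for your anchors. Recheck the cutoffs for your lipids, and compute barriers for the leaders and the wettest anchor. Neither count detects direct attraction to the peptide, which matters if aromatic content or patch compactness differs.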